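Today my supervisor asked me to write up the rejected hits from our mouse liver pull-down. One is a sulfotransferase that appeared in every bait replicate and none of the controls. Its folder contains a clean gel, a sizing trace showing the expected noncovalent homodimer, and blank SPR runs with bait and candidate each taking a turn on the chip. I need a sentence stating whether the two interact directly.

The sizing trace tells me that both SPR runs probably tested only assembled enzyme. The beads may also have encountered lone subunits. If our bait grips the dimer contact, reversing the assay would never uncover it, so I can't write that sentence yet.

I need a sparse, lightly activated amine-coupled surface, with most dimers attached through just one chain. After noting the immobilized level, I'll give it 30 to 60 seconds of 10 mM glycine at pH 3, moving toward pH 2 if necessary. Back in running buffer, half the signal should remain. That is my evidence that the untethered chains have left. Only then will I rerun bait at 0.05 to 25 µM.

A response that rises with concentration saves the hit, provided unrelated analytes don't stick and bait ignores an unrelated acid-treated protein. Those controls matter because this approach has very little precedent. If the surface halves and stays blank, I'll write "rejected". If it never halves, I'll write "unresolved". Even a positive won't tell me what happens in liver cells.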